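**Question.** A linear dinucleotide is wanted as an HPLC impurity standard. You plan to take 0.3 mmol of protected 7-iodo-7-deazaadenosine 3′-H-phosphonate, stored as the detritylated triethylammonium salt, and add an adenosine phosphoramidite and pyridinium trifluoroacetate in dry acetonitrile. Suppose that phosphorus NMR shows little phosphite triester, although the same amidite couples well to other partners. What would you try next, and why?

**Model answer.** This route enters a standard sequence partway through, using an isolated intermediate where the sequence normally uses a crude residue. The two need not behave alike. The operation that produces the residue can also set its ionic form and solubility, and those benefits vanish when the operation is bypassed.

Here the bypassed operation is acid detritylation with a pyridine quench. The isolated triethylammonium salt dissolves poorly in acetonitrile, which probably keeps much of it away from the amidite. The result looks like weak activation, but neither extra pyridinium trifluoroacetate nor ethylthiotetrazole rescues this substrate. An activator screen would use up material intended for the standard.

I would therefore restore the acid and pyridine treatment, although there is no trityl to remove. It improves dissolution and allows coupling without added activator, probably because pyridinium dichloroacetate remains in the residue.

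Dissolve the salt in 3.6 mL of dichloromethane, add 10 equivalents of water and 3.6 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes. Add 18 equivalents of pyridine, evaporate, and co-evaporate three times with anhydrous acetonitrile, without washing or chromatography. Confirm that the residue dissolves in 0.75 mL of acetonitrile, then add 1.3 equivalents of amidite in enough solvent to reach 3 mL. After 10 minutes, look for the triester near 140 ppm before oxidizing.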